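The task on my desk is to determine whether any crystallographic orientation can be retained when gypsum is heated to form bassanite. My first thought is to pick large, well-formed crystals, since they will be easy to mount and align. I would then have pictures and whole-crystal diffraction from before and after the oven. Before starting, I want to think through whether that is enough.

Convenient crystals could cost me the answer. At millimetre size, the product can look aligned on the outside and still diffract as an unoriented mass. Gypsum powdered before heating gives bassanite that behaves as a single crystal over submicrometre regions. The evidence covers just one pure natural source, so I need to see whether mine follows it.

Trapped water may dissolve and reprecipitate material inside big pieces, or a broad beam may average domains rotated by cracking. That is unsettled, and I can proceed without choosing.

The order matters most: I grind to micrometre grains, and afterwards heat for 1 hour at 130 °C. Then I need electron diffraction from several grains, selecting about 400 nm each time and spending no more than about 3,400 electrons/Å² at 200 kV. I'll set aside damaged patterns, recognisable by calcium oxide rings or vanished weak odd-l h0l spots along [010].

Single-crystal patterns would support retention only for small grains, and an actual orientation relationship would need one grain indexed before and after. I'll start with the mortar and book the transmission microscope.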